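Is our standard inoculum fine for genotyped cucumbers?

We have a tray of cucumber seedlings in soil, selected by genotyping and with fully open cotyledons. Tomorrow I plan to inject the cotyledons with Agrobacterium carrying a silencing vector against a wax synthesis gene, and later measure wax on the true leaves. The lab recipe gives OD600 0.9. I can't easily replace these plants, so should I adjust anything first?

Best answer: Your recipe is fine. OD600 0.9 is within the usual 0.8–1.0 range for injecting cucurbit cotyledons.

The time to worry about that density is when germinated seeds sit in the suspension for a day. Bottle gourd treated that way silences much less often in a dense suspension: about a quarter of seedlings show marker bleaching at 1.0, compared with some nine in ten at 0.4. Your plants are already growing, and the bacteria will go straight into their cotyledons. The seed-soak figure gives you no reason to dilute, or to spend selected plants on a density series.

Infiltrate the undersides of the cotyledons gently with a needleless syringe. Give some plants of the same genotype the empty vector, and give a few spare seedlings a phytoene desaturase construct so that bleaching tells you when silencing is under way. Plan to confirm knockdown by qPCR in the leaves you sample for wax. Go ahead tomorrow at 0.9.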